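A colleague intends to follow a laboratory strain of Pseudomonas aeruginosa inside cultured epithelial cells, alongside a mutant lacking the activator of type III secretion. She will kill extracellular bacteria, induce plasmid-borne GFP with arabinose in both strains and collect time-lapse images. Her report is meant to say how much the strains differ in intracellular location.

Visible spread depends on the label: in corneal cells, fewer PAO1 show cytoplasmic spread with arabinose-induced pBAD-GFP than with a type III secretion reporter. Induction also lowers their secretion in broth. The mutant remains vacuolar, so shared induction likely narrows the gap, a risk to anticipate in her system too.

With the reporter, she could safely write, "We scored spread among bacteria expressing the secretion system." Claiming that fraction for all intracellular bacteria would go too far, since nonexpressers stay dark. She should give the parent the secretion-promoter GFP reporter and induce only the mutant, which cannot activate it.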